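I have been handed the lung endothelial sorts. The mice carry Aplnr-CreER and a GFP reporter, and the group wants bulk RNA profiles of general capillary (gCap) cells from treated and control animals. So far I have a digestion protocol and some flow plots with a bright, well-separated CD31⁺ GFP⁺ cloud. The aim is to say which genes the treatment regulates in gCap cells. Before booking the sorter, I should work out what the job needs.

What is actually in that cloud? It is mostly gCap cells, but this driver marks some arteries and veins as well. I should allow for a few percent of the label lying there, perhaps more, since the smallest vessels are easy to miss in sections. I have no purity figure for the sort itself. If treatment shifts that share, I could mistake it for regulation. For a question about the lineage, GFP would do, but our claim needs more.

Could I just check Gpihbp1 or Npr3? No, labeled venules express both. Dumping CAR4⁺ cells or ACKR1⁺ and P-selectin⁺ cells would mostly remove populations that lack GFP anyway.

So I will make live, single, CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells my parent gate. Within it I will drop CD157⁺ cells, aiming at veins and venules, and keep Kit-high cells to reduce arterioles and leftover venules. Both antibodies are only candidates, and Kit may fade gradually along a vessel, so I need a pilot.

I will draw boundaries from fluorescence-minus-one tubes and collect the parent, the CD157⁻ Kit-high cells, and the rejects. In each I will measure Slc6a2, Bst1 and Amigo2 for veins, Gja5 for arteries, and Aplnr and Kit for gCap. Then I will narrow the gates until the vessel markers level off or I run short of cells.

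What would convince me? Bst1 and Kit should move simply because I sorted on their products, and rerunning the tube only checks my gates. The real evidence is loss of Slc6a2, Amigo2 and Gja5, ideally backed by a single-cell count of the stragglers. Failing that, I will write "gCap-enriched Aplnr-lineage endothelium" or pick gCap cells from single-cell data.

I must also ask about the animals. Old gCap cells can turn up Slc6a2 and Vwf, so aged mice would need other venous markers and age-matched sections. If treatment injures the lung, I must revalidate, because activated gCap cells may stay green yet fall below my Kit gate.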